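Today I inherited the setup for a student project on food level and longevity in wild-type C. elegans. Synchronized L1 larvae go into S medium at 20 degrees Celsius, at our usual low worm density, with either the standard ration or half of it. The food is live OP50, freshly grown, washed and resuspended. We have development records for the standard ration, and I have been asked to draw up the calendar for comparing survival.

My first thought is whether the half-ration larvae will grow up. That becomes a real concern with heat-killed E. coli, probably because heating destroys something larvae require. Such food can look adequate at full strength and still cause dauer arrest after a twofold cut. With it, I would delay restriction until adulthood or test the lower ration first.

These flasks get live OP50, though. An ordinary live ration leaves a far wider margin for development, and halving it at low worm density is well within that margin. There is no heating step to use up the reserve, so I have no reason to redesign the project or spend a week on a dilution series.

I will seed both groups on Monday and expect young adults around Thursday. After the routine look to confirm their stage, I will begin scoring three times a week, keeping the adults separate from their progeny and maintaining the assigned food levels. The student can have the calendar this afternoon.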